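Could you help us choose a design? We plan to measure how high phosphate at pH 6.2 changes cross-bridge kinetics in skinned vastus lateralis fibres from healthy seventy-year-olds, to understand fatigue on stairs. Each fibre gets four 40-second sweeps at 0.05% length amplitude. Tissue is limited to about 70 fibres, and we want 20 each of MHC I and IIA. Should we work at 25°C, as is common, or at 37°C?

Your choice looks like a trade between keeping samples and keeping realism. Before making such a trade, ask where the expected losses come from. A reputation for fragility is earned under particular handling, and can greatly overstate the risk of a less demanding measurement.

Cool baths are common because fast fibres reportedly deteriorate when warm. That probably depends a good deal on end attachment and imposed length changes, and your sweeps are almost motionless. Meanwhile, cooling has a known price for your question. Phosphate plus acid slows IIA kinetics at 25°C but accelerates them at 37°C, so you would explain stair climbing with an effect that points the wrong way.

Work at 37°C. Both types withstand about three minutes of maximal activation there, and you can expect to exclude roughly one in twenty if you take the precautions together. Fix both ends with glutaraldehyde and place fresh T-clips on the fixed regions. Activate once at 15°C, relax, reset sarcomeres to 2.65 µm, and warm in relaxing solution over 1–2 minutes. Keep your small amplitude, and include 5 mM ATP, 15 mM creatine phosphate, creatine kinase and 1 mM dithiothreitol. Even with 12% excluded, a typical mix of 70 fibres should leave about 21 slow and 34 IIA.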